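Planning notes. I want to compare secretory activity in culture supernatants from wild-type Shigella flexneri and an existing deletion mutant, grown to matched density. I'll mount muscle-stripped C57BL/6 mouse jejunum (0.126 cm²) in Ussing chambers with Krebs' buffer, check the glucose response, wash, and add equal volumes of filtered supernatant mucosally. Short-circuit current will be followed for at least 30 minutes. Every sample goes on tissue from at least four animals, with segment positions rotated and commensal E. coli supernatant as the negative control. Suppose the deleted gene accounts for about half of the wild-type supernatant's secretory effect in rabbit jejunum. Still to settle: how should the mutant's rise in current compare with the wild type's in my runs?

The rise in short-circuit current reports net electrogenic ion transport, so the prediction depends on whether mouse jejunum responds to the same supernatant components as rabbit jejunum. A species difference could matter if the deleted gene's product needed a receptor that mice lack, or if mouse tissue were so insensitive that both strains fell into the noise. However, the chloride secretory machinery and its cyclic nucleotide and calcium controls are well conserved. The resistance of mice to oral Shigella infection largely concerns colonisation and innate defence, which filtered supernatant applied to isolated mucosa bypasses. A change in absolute response is plausible, but nothing given suggests selective loss of this component, and both strains are compared on the same animals' tissue.

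Nutrients and salts in spent medium can also shift the current, including through sodium-coupled absorption. A shared offset would pull the raw ratio towards one, but it would need to rival the secretory response to obscure a twofold difference. Equal volumes and matched densities should keep it similar between strains, and the E. coli supernatant provides a reasonable estimate of it.

The mutant should therefore give a smaller rise than the wild type, roughly half as large after subtracting the E. coli response, while remaining above that control. For illustration, rises of 10 µA/cm² for the control and 50 for the wild type would put the mutant near 30. The exact fraction may differ somewhat from that in rabbit, but the design is suitable as planned.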